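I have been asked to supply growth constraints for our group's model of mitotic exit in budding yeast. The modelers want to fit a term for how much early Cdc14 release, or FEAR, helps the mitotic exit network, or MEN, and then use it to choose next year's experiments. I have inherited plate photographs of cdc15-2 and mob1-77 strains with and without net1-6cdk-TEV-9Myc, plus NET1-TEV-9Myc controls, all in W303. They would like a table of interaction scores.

These photographs record the growth of cells whose Net1 was changed twice, by the substitutions and by the tag. Any score will contain both effects and whatever they do jointly. The tagged controls miss that joint effect. This could give the model the wrong sign, because tagged net1-6cdk reportedly worsens MEN mutants while the untagged allele suppresses them. The evidence covers one allele and is partly unpublished, but I need an untagged strain before anyone fits anything.

1. I will amplify the substituted region from the tagged strain, leaving out the tag.
2. I will insert a counterselectable cassette into NET1 in our wild type and replace it with that fragment, using a diploid because disrupting NET1 impairs growth.
3. I will sequence the whole gene to confirm all six sites and the native stop codon, since recombination can transfer a subset.
4. I will cross a verified haploid to each MEN mutant, germinate at 23°C, and genotype by PCR or sequencing. W303 can harbor a dominant mob1-77 suppressor, so the single mutants must still prove temperature-sensitive.
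5. I will spot tenfold dilutions of several independent doubles beside single-mutant siblings, below and above each growth limit. A spo12Δ or slk19Δ cross can show that I detect enhancement, but cannot replace my allele, since those genes may act outside FEAR.
6. I will confirm that Cdc14 stays nucleolar as spindles start elongating. In synchronized cells at 25°C, I expect the NET1 mutant to release it roughly ten minutes late, with essentially normal spindle breakdown, resequestration and separation.
7. If old and new plates disagree, I will compare both NET1 alleles with and without the tag.

The modelers will get the untagged scores. I will warn them that suppression would not prove FEAR inhibits the MEN, because the substitutions may have other effects.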